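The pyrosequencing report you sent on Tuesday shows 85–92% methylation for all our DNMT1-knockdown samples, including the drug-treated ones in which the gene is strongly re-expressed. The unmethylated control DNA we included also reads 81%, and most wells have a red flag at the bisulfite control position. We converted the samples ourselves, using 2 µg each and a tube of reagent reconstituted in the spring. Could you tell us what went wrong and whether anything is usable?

The bisulfite conversion almost certainly failed, and unfortunately none of these methylation values is usable. Unconverted cytosine reads as methylated, which explains both the red flags and the 81% in your unmethylated control. That can't be corrected mathematically, and I wouldn't trust the unflagged wells from the same batch. Your expression results are unaffected.

The old reagent is the likeliest cause, because dissolved bisulfite oxidises and generally keeps for only about a month at −20 °C. Using 2 µg probably contributed, as it is at the upper limit for many kits and makes complete denaturation harder.

Start again from the original genomic DNA, using 200 to 500 ng, freshly prepared reagent and a thermocycler with a heated lid. Test unmethylated and methylated controls plus one untreated and one treated sample first. The unmethylated control should read below about 5%, with the bisulfite control positions passing. If it still fails, use a new kit and check the cycling programme. If only your samples fail, repeat the proteinase K digestion and clean-up, since residual protein hinders conversion.

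If you have no genomic DNA or pellets left, reconverting the eluate is worth one attempt, although further fragmentation may prevent amplification. Otherwise, repeat the treatment and collect DNA and RNA from the same cells.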